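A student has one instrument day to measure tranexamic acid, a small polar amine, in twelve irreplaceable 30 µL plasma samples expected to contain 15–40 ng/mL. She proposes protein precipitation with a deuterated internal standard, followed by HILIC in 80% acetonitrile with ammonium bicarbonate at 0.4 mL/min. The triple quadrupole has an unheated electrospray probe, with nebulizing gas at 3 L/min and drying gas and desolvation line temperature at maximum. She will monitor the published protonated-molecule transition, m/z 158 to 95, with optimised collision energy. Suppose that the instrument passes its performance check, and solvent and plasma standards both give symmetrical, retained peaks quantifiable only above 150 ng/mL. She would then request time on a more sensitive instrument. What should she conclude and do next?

She is four to ten times short of the sensitivity she needs, so a better instrument is tempting. First, though, where is the signal going? Plasma suppression or poor recovery cannot be the main loss, because solvent standards are equally bad. Symmetrical, retained peaks argue against a chromatographic fault, and the performance check argues against a general instrument problem.

However, all she has measured is the signal from ions arriving at m/z 158. Optimising collision energy cannot help if most of the analyte reaches the first quadrupole at another mass, and a published transition may come from a very different source.

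Could that happen here? The hot desolvation line might encourage ammonia loss, giving 141, although an unheated spray is fairly gentle. Bicarbonate can form carbamates with amines, but these tend to revert on heating. Solvent clustering fits better. Protonated primary amines are known to hold on to acetonitrile, and she is spraying 80% acetonitrile at 0.4 mL/min without probe heating, with the drying settings already at their limit. Much of her analyte could be travelling as the acetonitrile adduct at 158 plus 41, or m/z 199. The quadrupole would discard it in solvent and plasma alike, leaving exactly these small, well-shaped peaks.

That is my leading suspect, though the evidence does not establish it, and checking takes minutes. She should inject a strong standard under the actual mobile phase and flow, scanning the first quadrupole from about m/z 100 to 350. Slow infusion in another solvent could hide the effect. If 199 dominates, she should optimise its fragmentation to 158 and 95, take the transition with better signal to noise, and shift the internal standard's precursor correspondingly. The twelve samples should stay frozen until 30 µL portions of plasma spiked just below 15 ng/mL quantify accurately and reproducibly.

She cannot yet conclude that the instrument is inadequate. She should run the scan today, expecting to switch to the adduct, and request other instrument time only if no alternative precursor closes the gap.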